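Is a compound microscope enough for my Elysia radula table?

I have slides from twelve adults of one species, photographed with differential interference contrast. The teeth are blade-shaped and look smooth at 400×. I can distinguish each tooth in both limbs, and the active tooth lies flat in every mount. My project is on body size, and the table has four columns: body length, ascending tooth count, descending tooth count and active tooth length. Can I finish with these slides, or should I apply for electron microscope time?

You can finish with the slides.

The words "look smooth" would be a concern if you were scoring the cutting edge. Fine denticles can escape a light microscope, and a single Elysia can have them on some teeth and lack them on others, including the active one. For that job you would need scanning electron micrographs along both limbs, with a separate score for each position.

Your four columns, though, are counts and lengths. None records the state of the edge. A tooth counts as one tooth with or without fine denticles, and they do not move its base or tip. Since you can distinguish every tooth in the limbs and the active ones lie flat, ordinary light microscopy gives you what you need.

Here is how I would do it.

1. Calibrate the camera with a stage micrometer for each objective you use.
2. Take an overview of each radula and mark the active tooth.
3. Count along the ascending limb and then the descending limb, focusing up and down wherever teeth overlap. Decide beforehand how to treat the active tooth, partly formed teeth and any loose teeth in the ascus, and apply those rules to all twelve animals.
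4. Measure the active tooth in a straight line from its tip to the far end of its base. Use the same landmarks every time, with both in focus.
5. Repeat the counts and measurements without looking at your first values, and return to the slide wherever they disagree appreciably.
6. Enter one row per animal, then plot each radular variable against body length. State whether the bodies were measured alive or preserved.

In your methods, give the optics, counting rules and landmarks. You can simply call the teeth blade-shaped, since the project makes no claim about their edges.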